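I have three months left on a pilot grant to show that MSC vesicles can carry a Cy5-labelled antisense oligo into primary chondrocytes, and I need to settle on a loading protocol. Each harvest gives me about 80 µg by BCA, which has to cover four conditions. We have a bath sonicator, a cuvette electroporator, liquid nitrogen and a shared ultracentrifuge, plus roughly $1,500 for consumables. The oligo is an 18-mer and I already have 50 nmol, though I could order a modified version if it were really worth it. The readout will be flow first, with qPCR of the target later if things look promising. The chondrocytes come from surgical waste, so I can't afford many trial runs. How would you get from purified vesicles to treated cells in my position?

I would order the oligo with cholesterol at one end and Cy5 at the other, and load by incubation. It should fit your budget and spares the vesicles, whereas electroporation can make aggregates that mimic loading. Order now, as a phosphorothioate gapmer if you want knockdown.

- Incubate 20 µg of vesicles with 100 pmol of oligo in 100 µL PBS for one hour at 37 °C.
- Remove free oligo on a small size exclusion column, since these oligos enter cells unaided. Avoid pelleting, which at this scale can lose nearly all the signal and make a working carrier look inactive.
- Compare loaded vesicles, unloaded vesicles, a vesicle-free mock taken through cleanup, and free oligo at matched fluorescence. Only two conditions consume vesicles.
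- Treat about 20,000 low-passage chondrocytes per 96-well with 2 to 5 µg in vesicle-depleted medium for 24 hours.
- Wash, trypsinise and run flow with a viability dye. Save qPCR for 48 to 72 hours, adding a scrambled control.

Rehearse once on spare MSCs, checking vesicle recovery from the column and scaling up if it is poor. Freeze chondrocytes from each donor so that surgery dates don't set your schedule. Aim for three donors.

If the modified oligo is too slow or costly, bath sonicate with your existing one for two 30-second bursts, cooling on ice between them, then allow an hour at 37 °C. Expect lower loading. If that oligo barely enters chondrocytes alone, skip cleanup, add the whole mixture and subtract the signal from free oligo at the same final concentration.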